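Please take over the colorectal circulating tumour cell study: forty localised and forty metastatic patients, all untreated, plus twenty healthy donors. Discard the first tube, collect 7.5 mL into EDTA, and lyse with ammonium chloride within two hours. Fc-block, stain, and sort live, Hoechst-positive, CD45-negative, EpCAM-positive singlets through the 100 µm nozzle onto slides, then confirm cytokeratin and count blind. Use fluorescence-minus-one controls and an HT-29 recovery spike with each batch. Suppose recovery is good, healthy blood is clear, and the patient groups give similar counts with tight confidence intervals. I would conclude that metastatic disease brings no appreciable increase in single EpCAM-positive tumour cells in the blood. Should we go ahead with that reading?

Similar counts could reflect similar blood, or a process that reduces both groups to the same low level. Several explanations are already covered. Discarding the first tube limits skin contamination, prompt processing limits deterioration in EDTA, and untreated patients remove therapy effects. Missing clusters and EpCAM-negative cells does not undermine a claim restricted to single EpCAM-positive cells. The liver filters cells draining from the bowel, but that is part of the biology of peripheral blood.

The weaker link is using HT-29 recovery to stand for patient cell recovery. Good recovery argues against heavy handling losses, but the line was chosen because it fits our gates. Could a live, single, EpCAM-positive tumour cell from a patient fail any of them? It would be nucleated, which leaves CD45 exclusion as the untested requirement.

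Textbook lineage reasoning says that a carcinoma cell should pass. It took experiments, so far few in number, to find that some carry CD45, with uptake from leukocyte vesicles being one route. Estimates of their frequency disagree widely, but they appear more often in colorectal patients with metastases. We could thus undercount that group preferentially, and neither a CD45-negative spike nor tight intervals would expose the loss.

As designed, the study supports a statement about CD45-negative cells only. To make the broader claim, I would keep CD45 in the panel but collect EpCAM-positive cells on both sides of that gate, including from healthy blood. I would count the double-positive cells only after imaging excludes leukocytes and tumour-leukocyte doublets, with copy-number confirmation where feasible, and then compare the combined counts between groups.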